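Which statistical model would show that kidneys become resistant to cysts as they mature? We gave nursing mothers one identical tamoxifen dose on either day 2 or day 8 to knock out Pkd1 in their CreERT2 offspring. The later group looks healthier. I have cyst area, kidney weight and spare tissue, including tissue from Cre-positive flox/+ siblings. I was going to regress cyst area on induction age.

First find out whether both groups lost comparable amounts of Pkd1. With dosing through milk, measured kidney deletion can drop more than tenfold across those ages, far beyond what growth suggests. Fewer mutant cells could explain healthier kidneys.

Use the siblings to measure each induction day. In duplex droplet PCR, let R be copies within the floxed interval divided by copies outside, and R0 the wild-type equivalent. Calculate percent deletion as 200 × (1 − R/R0).

That calculation misses deletions whose excised DNA persists as circles, and it is too noisy for the roughly 1% you should anticipate at day 8. Verify both groups with a calibrated recombined-junction assay, accumulating at least 100 positives per induced sample and running uninduced controls. The steep decline is not established for every Cre line, so this also tests whether yours has it.

Then model cyst area with litter accounted for. If deletion barely overlaps between ages, regression cannot separate the explanations. Pilot lower day 2 doses to obtain a matched group before claiming resistance.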